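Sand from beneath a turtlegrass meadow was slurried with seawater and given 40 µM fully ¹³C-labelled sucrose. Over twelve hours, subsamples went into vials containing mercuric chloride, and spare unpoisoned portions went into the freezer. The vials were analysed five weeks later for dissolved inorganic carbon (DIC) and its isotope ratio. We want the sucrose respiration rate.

Begin with what a vial records, its excess ¹³C:

E = [DIC] × (sample ¹³C atom fraction − natural atom fraction).

This has two sources, R formed before sampling and P formed in storage, so E = R + P. Fitting E directly assumes P = 0. Yet cells can survive even heavy mercury doses, though how often is unknown.

To bound R, conserve the label. If labelled sucrose fell from S₀ to Sₜ before sampling, its twelve carbons give R ≤ 12 × (S₀ − Sₜ). A properly stopped vial therefore obeys

E ≤ 12 × (S₀ − Sₜ).

P draws on the leftover sucrose, so it can break this bound. Sₜ must therefore come from a portion frozen at sampling. Measure it for every time point by gas chromatography–mass spectrometry with salinity-matched standards. If 37 µM remained, the limit would be 36 µM.

Exclude and report vials exceeding their limit beyond combined measurement error, then fit the rest. Since biomass and fermentation products also take label, a small P can pass unnoticed.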